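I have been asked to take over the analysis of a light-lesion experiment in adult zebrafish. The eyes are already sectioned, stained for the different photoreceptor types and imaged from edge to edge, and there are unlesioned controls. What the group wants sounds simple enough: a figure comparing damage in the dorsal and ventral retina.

What counts as a half? My eye goes to the optic nerve, but that sits ventral of center. A central strip of rod damage could fall on its dorsal side while belonging mainly to the ventral half, and I would report the result backward. Even counting every cell would not rescue me, because the labels would still be wrong.

So I will measure the full curve of the retina, starting ventrally, and call the halfway distance H. Each subtype gets its own lesion start, a, and end, b. Since rod loss fades gradually, I will require at least a 50% drop in rhodopsin relative to the same location in controls.

The ventral share is max(0, min(b, H) − a), and the dorsal share is max(0, b − max(a, H)). I will plot both as percentages of H, paired by fish, then nudge H by my tracing error to see whether the difference survives. These numbers describe spread. For severity, I would need cell counts at fixed distances from H.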